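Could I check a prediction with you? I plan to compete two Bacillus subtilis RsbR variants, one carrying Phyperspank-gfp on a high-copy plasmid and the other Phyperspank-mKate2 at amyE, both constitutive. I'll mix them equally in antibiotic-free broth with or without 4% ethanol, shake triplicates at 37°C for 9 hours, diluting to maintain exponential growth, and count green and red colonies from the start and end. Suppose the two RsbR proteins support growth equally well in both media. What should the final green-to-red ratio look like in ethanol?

If the RsbR proteins support growth equally, my first thought is that the ratio should stay at 1:1. That requires the labels to be equally costly and equally well inherited, so I need to check both.

GFP and mKate2 are similar in size, and I would expect little difference in burden if each came from one chromosomal copy. Here, though, the green strain expresses GFP constitutively from tens of copies or more, and also maintains the plasmid. Nine hours of exponential growth gives roughly 20 to 25 generations in plain broth and perhaps 12 to 18 in ethanol. Over 15 generations, a 5% growth deficit would bring the ratio to about 0.6, and a 10% deficit to about 0.35. Costs of that size are plausible for this construct, and ethanol could change them, so I couldn't safely correct the result using the unstressed culture.

I also have to consider plasmid loss without antibiotic. The amyE insertion is stable, whereas many high-copy plasmids are unstable in B. subtilis. A loss rate of 1% per generation would remove about 14% of the green count over 15 generations. The cured cells would grow faster than their green siblings and form nonfluorescent colonies, although they still carry the same RsbR variant.

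I therefore expect the green-to-red ratio in ethanol to finish clearly below 1, very roughly 0.3 to 0.6 and lower if the plasmid is unstable, with a decline in plain broth too. Red would appear to win without any RsbR advantage. I would put both reporters at amyE in single copy, swap the colours between variants, and compete the two colours in the same RsbR background in both media.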